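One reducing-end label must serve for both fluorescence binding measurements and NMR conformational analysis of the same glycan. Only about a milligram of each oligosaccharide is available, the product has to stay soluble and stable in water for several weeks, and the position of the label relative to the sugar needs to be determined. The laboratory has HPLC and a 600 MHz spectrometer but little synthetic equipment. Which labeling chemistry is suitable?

I would use reductive amination with 2-aminobenzamide (2-AB). It needs only a heating block and gives a single, stable, water-soluble product. Its aromatic protons lie clear of the sugar signals, so NOEs can locate the label.

- Dissolve 1 mg of dry glycan in 100 to 200 µL of 7:3 DMSO/acetic acid containing 0.35 M 2-AB and 1 M 2-picoline borane.
- Heat at 65 °C for two hours in a hood. For sialylated glycans, try 37 °C overnight to limit losses.
- Remove excess reagent on a HILIC cartridge, purify by HPLC, lyophilize and confirm the mass.
- Measure fluorescence with excitation near 330 nm and emission near 420 nm.
- For NMR, use 280 µL in a Shigemi tube, giving about 2 mM for a 1.5 kDa glycan. Assign by TOCSY and HSQC, confirm attachment by HMBC, and find contacts with a 250 ms ROESY.

Choose 2-aminobenzoic acid if you need extra solubility and can accept its charge. Both labels open the reducing ring, so if that residue is part of the binding epitope, use a fluorescent N-methyl aminooxy tag, which largely preserves the ring but is more prone to hydrolysis.

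Practice on lactose first, and store the products in the dark.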